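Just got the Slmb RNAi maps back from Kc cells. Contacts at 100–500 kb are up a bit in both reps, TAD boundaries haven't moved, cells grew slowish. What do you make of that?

My best bet is a modest increase in condensin II activity. Slmb targets Cap-H2 for degradation, so knockdown stabilises it and compacts chromosomes lengthwise, which could add contacts at 100–500 kb without moving boundaries. Slow growth is unsurprising, but Slmb has other substrates, so a cell cycle shift is the main alternative.

I'd check these in order:

1. Plot the knockdown/control contact decay ratio for each replicate at matched depth. The gain should exceed the difference between controls, with comparable library quality. Check boundary strength too, since it can change while positions hold.
2. Run DNA content flow cytometry and phospho-H3 staining. If the profiles differ substantially, compare cells sorted for the same phase.
3. Confirm the knockdown and look at DAPI-stained nuclei. Excess condensin II tends to produce globular chromatin, and FISH should show homologue unpairing.
4. Deplete Slmb and Cap-H2 together, alongside each alone, keeping total dsRNA constant. If the contact gain disappears while growth stays slow, that's strong evidence for condensin II. It wouldn't prove compaction is responsible, because unpairing itself may add mid-range contacts by leaving each fibre more flexible. That's uncertain in Kc cells, so if the mechanism matters, compare your gain with a polymer simulation of unpairing alone.

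If the double knockdown is too sick, inducible Cap-H2 overexpression tests the same idea with fewer side effects. For now, you can report a small, reproducible gain in mid-range contacts with boundary positions preserved.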